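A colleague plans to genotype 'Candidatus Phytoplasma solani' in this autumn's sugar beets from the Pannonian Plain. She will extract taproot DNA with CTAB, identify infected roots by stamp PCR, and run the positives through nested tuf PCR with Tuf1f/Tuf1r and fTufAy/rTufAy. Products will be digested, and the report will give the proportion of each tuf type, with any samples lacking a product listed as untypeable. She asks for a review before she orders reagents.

The plan needs one substantial addition. In beet taproots from this region, that nested tuf assay gives a very weak band or none in nearly half of infected sugar beets, so her proportions would rest on little more than half of the material. A blank lane would not mean that the root was healthy or its DNA unusable, since most such extracts amplify for vmp1.

She should revise the work as follows.

1. Add the primers fusAF1, fusAF2 and tufBR1 to the first order, so that they are on hand when needed.
2. Run the standard assay as planned, with positive and no-template controls, and keep every clear product for typing.
3. Take every weak or negative sample back to its extract and run a semi-nested PCR. Use fusAF1/tufBR1 for the first round, then amplify that product with fusAF2/tufBR1. This is the step that matters most, as it recovers about nine in ten failures and brings coverage to nearly all roots.
4. Digest products from either system with HpaII and with TaiI, in separate reactions. Resolve them on 8% polyacrylamide beside tuf-a, tuf-b and tuf-d references. The tuf-d reference is essential, because this type, which occurs with the STOL stamp genotype, can make up about three quarters of typed sugar beets.
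5. Sequence tuf-b samples whose stamp genotype falls in the tuf-a cluster to identify tuf-b2, which the digests cannot separate from tuf-b1. Trim fusAF2/tufBR1 sequences to the fTufAy/rTufAy region before alignment.
6. Keep the few percent that fail both systems, and can be expected to fail vmp1 too, as partial genotypes. Reconfirm any new stamp sequence that has no second locus to accompany it.

Her report should describe the recovery without assigning a cause, because the reason for the failures is unsettled. With the semi-nested rerun written into the plan, she can place the order.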